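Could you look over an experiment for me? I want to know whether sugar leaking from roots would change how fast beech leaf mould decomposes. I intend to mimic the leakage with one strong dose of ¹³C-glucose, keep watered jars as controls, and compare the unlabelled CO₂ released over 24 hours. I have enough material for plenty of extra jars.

Measure gross nitrogen mineralisation alongside CO₂. In spruce humus, strong glucose doses lower native respiration yet multiply mineralisation severalfold, probably through nitrogen mining. Your leaf mould may behave likewise.

Run triplicates with water, realistic and strong doses, matching moisture and ¹⁵N-ammonium tracer. Extract parallel jars with KCl at 0, 4 and 24 hours. From ammonium-N (M), which must stay measurable, its ¹⁵N excess (E) and time (t), calculate [(M₀ − Mₜ)/t] × ln(E₀/Eₜ)/ln(M₀/Mₜ).

If the fluxes diverge, report both against controls and withhold any verdict on decomposition speed.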